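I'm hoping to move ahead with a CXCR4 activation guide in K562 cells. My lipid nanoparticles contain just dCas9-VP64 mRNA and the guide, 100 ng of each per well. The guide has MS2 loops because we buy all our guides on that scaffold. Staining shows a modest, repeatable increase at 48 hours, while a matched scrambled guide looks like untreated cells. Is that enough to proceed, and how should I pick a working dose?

Yes, you can proceed with an ordinary dose response. Equal-mass recipes become misleading when they include MS2-p65-HSF1 mRNA, since too much of that separate activator can switch on a promoter without a targeting guide. Your particles carry only dCas9-VP64 mRNA and guide. The MS2 loops are simply unoccupied binding sites, so there is no third component to titrate, and the ratio used for three-RNA mixtures does not apply.

A repeatable increase over a matched scrambled guide is good evidence that your guide works. Its modest size is unsurprising with VP64 as the sole activator.

Keep your present proportions and make a twofold series of the complete particles, spanning doses above and below the current one. Include replicate targeting and scrambled wells at each level, along with untreated cells. At 48 hours, record viability and the percentage of live cells positive for CXCR4, then subtract the scrambled value from the targeting value. Work at the smallest dose that gives nearly the full response without harming the cells, and confirm it with a fresh particle batch.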